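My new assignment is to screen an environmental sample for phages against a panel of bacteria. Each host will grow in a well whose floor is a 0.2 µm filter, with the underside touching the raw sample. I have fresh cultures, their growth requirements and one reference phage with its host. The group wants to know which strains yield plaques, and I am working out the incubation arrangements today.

Ordinarily I would cover a culture plate with a loose lid, but here that lets wells lose liquid despite their contact with the sample. Broth then gives less phage, and soft agar can give none. I could end up reporting false negatives.

So I need to close each well completely with adhesive PCR film, rubbing down the rims while sparing the membranes. I am giving up less than it seems, since phage entry needs no wicking and enrichment can proceed with limited air.

My order of work is to detach the underdrain, load hosts in broth and 0.5% agar with 1 mM CaCl2, note the volumes and apply the film. Then I will set the plate on the sample, close its tray and wrap the joint with Parafilm.

Since the film's advantage is not established for every host, my reference phage goes first, at 10^6 PFU/mL in the reservoir. Dividing well titre by reservoir titre should give about one without bacteria and much more with them. Falling volumes would send me back to the seal.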